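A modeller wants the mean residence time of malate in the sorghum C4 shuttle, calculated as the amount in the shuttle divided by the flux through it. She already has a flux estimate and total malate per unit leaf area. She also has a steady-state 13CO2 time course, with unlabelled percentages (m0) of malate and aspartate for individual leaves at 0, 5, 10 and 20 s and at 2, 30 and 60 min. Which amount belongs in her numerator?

The amount follows from what an extract mixes together. Suppose total malate T contains a shuttle fraction p, a slowly labelled fraction q, and an inert remainder. If P and Q are the m0 percentages of the first two, measured malate m0 is:

M = pP + qQ + 100(1 − p − q).

At long times P and Q approach zero, leaving 100 − M = 100(p + q). The plateau thus sets a ceiling on the shuttle pool. If q equals p, using it doubles the residence time.

Within 20 s, however, Q is still near 100. Aspartate m0, written A, can stand in for P, because aspartate is made from the same oaxaloacetate and little of it is inactive. Substitution gives:

M = 100(1 − p) + pA.

She should fit M against A for individual 0–20 s leaves, obtain the intercept a, and carry its confidence interval through:

residence time = T × (100 − a)/(100 × flux).

The substitution requires similar labelling rates and an aspartate m0 that declines in one phase towards zero. The three-pool model lacks independent confirmation and labs' results differ, so she should also compute the plateau version to see whether the gap matters in her sorghum.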